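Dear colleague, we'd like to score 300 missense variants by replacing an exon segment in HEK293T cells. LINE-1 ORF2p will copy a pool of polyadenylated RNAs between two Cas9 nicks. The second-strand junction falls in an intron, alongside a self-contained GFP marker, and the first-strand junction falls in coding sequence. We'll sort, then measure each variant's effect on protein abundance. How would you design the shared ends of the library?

Your assay attributes every effect to the variant, which assumes that annealing makes all the joins alike. But a copying enzyme with a built-in taste for one sequence, and little regard for primer mismatches, can start off the mark. Selecting on a separate marker won't reveal it.

ORF2p favours poly(A), and probably primes some first strands on the tail. In your layout, that puts stray bases into the coding region. Many such alleles will be frameshifted yet green, so harmless variants could look destabilising and real differences would shrink.

The first-strand junction is the vulnerable one, and binding site length affects its accuracy. With 13 nt, it can be about 50% clean while the other end is above 95%. Use about 30 nt for both sites, which offers roughly 80% at much the same efficiency. Going to 50 nt would cost you library coverage. Since support is limited and loci differ, try the wild-type template first and sequence each junction separately. In the screen, read through both the variant and the first-strand junction, and score only indel-free alleles.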